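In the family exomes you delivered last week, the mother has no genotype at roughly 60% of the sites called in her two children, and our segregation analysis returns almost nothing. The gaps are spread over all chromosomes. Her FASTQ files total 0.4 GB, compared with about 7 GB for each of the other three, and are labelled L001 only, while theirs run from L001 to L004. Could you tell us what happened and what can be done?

The mother's data are almost certainly incomplete, most likely because lanes L002 to L004 were left out when her files were gathered for analysis. She has about 6% as much data as the others, too little to call most sites, and a segregation filter that requires her genotype will discard them. We are sorry this was not caught before delivery.

Missing lanes may not be the whole explanation, however. One lane of four should hold about 1.75 GB, so even her L001 is unexpectedly small. The per-lane read counts in the demultiplexing report will distinguish the possibilities:

- If she has normal counts in all four lanes, files were omitted and L001 may also be truncated. We would restore the full set, with no new sequencing.
- If she is absent from three lanes and they have excess undetermined reads, the sample sheet was probably wrong. We would correct it and demultiplex again.
- If her counts are low in every lane, her library was also underrepresented in the pool. Four such lanes would give only about 1.6 GB, so we would sequence more or remake the library. A new sample would be needed only if too little good DNA remains.

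We will check the report and confirm the cause and timing. Recovering existing reads usually takes days, while resequencing can take a few weeks. We will then repeat joint calling for all four and verify her coverage and family relationships before redelivery.

Meanwhile, please send us her sample ID and file names, and run gzip -t on her FASTQs, which will report an error if they were cut short. Set aside her existing genotypes, including those that were called, because heterozygotes are easily missed at this depth. You can still shortlist variants using the children and the other family member, treating her genotype as unknown rather than homozygous reference.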